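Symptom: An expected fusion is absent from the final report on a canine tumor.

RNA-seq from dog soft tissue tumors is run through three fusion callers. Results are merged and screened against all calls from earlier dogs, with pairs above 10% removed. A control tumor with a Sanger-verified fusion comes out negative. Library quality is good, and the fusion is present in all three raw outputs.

Likely cause: One program may be falsely calling this pair in many archived dogs. A merged archive gives those lone calls the same weight as the control's three-way support, so the fusion appears to be routine background.

Check: Split the pair's archive hits by program. A high rate in one, with few dogs supported by two, points to this cause. Splitting by tumor type seldom helps when the errors occur across types.

Fix: Rebuild the archive with consistent canine gene names, unordered pairs and the source of every call. Require two programs per sample, in both archived and incoming dogs, before considering recurrence. Divide the dogs meeting that rule by all dogs analyzed, and remove pairs above 10% only if true drivers are comfortably rarer. For a pair that is frequent in a single program, set that vote aside and assess the remaining support.

Verify: This remedy is inferred from how the filter fails and needs testing on your material. Rerun verified tumors and dilutions, excluding each dog from the archive. Include a run with any known-fusion exemptions disabled, because exempting the control alone leaves undiscovered drivers exposed.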